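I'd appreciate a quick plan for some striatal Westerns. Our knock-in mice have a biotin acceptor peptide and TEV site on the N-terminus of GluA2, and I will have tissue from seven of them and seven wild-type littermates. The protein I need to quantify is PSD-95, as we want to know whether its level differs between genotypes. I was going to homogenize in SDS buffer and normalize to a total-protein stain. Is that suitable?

Yes, that is suitable. Blots from this line become misleading when the protein being measured is the tagged GluA2, which looks smeared and reduced until the insert is cleaved away. Your target is PSD-95. It carries no insert in either genotype, so a protease step would have nothing to remove from it, and SDS lysis is fine.

Homogenize all fourteen samples in the same way, measure their protein concentrations and denature them as usual. Run a dilution series of pooled lysate to find a load at which both the PSD-95 signal and the stain respond linearly. Then load equal amounts, alternating genotypes across the gel. If you need two gels, put both genotypes and a common reference sample on each.

Subtract background, divide each PSD-95 band by the total protein in its lane, and treat each mouse as one replicate. A reproducible difference can be read in the normal way, as a difference in PSD-95 level. Go ahead with your ordinary blot, and report the knock-in/wild-type ratio with a confidence interval.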